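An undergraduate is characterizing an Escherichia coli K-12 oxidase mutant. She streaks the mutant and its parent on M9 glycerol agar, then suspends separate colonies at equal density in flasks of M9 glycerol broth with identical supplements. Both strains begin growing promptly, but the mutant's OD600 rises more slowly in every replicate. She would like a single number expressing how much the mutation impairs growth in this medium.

Each doubling multiplies a population by two, so a culture with generation time g follows N(t) = N₀ × 2^(t/g). While turbidity tracks cell number, two blank-corrected readings in exponential phase give

g = (t₂ − t₁)/log₂(OD₂/OD₁).

Attributing a difference in g to genotype assumes that the transfer has not itself prevented growth. That assumption can fail when a respiratory mutant moves from rich agar into defined broth. Bordetella bronchiseptica with only the Cta1 oxidase behaves this way, and grows in the broth after a passage on its solid version. Here the colonies were raised on M9 glycerol with the broth's own supplements, and they started growing promptly. There is no nutritional switch to separate from the move into liquid.

She should therefore use her existing curves. Regressing log₂ OD on time over each flask's exponential range gives a slope of 1/g. Dividing the mean mutant slope by the mean parental slope gives the relative growth rate. She can report that ratio, with uncertainty from the independent cultures, as the measure of impairment in M9 glycerol.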